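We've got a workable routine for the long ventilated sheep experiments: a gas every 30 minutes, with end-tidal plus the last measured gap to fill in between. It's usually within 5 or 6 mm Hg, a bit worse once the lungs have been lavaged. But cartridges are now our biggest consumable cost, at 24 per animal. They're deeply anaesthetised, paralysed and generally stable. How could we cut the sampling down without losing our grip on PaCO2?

I'd sample around events and stretch the routine interval to two hours, which should bring you to about 8 to 12 cartridges per animal.

1. Test this on your existing records first. Hide the intermediate gases, predict them from end-tidal plus the last retained gap, and check the worst errors, separating healthy from lavaged lungs.

2. Take a baseline gas once stable, another 15 to 20 minutes after lavage, and then sample hourly until two successive gaps agree within about 3 mm Hg. Keep gases at your main endpoints.

3. Take an extra one after changing PEEP or position, or if end-tidal shifts by 5 mm Hg unexpectedly, or compliance, saturation or blood pressure falls. Rising dead space can raise PaCO2 while end-tidal stays flat or drops.

4. Average end-tidal over a minute of undisturbed breaths during each draw, since a bad pairing now carries forward for longer. Keep temperature steady and the rumen vented.

If lavaged lungs still drift too much, stay hourly there and save during the healthy phase. You could also pilot a 10-second end-inspiratory hold followed by a 4-second expiration, which is easy under paralysis if blood pressure is stable. Read CO2 at the end of that first exhalation, without adding the gap. Alveolar gas mixes and moves towards venous PCO2, and slow units empty, so in adult humans the reading averages close to arterial. It is unvalidated in sheep and may recruit lavaged lung, so check that it beats your current estimate against scheduled gases, drawn just before the hold, before relying on it.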